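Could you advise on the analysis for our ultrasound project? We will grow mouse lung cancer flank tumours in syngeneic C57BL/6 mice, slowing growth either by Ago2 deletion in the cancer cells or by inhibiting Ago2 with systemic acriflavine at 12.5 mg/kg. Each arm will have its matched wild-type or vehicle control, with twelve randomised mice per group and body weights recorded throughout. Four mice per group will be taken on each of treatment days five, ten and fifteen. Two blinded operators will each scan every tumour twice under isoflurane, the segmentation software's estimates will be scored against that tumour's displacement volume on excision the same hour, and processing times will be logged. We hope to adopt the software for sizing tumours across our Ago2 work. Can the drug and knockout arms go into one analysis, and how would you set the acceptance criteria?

Acriflavine is not specific for Ago2, and its inhibition of HIF-1 alone would argue against pooling the arms to infer Ago2 biology. Your question is about measurement, however, and each tumour is compared with its own excised volume, so the reason it grew slowly matters only if it changes the image. Altered necrosis or margins could do that, but your matched controls let you look for it. Same-hour excision removes growth between measurements, the repeated blinded scans capture operator variation, and three harvest days should give overlapping sizes across groups.

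The less certain part is displacement itself. Even perfect software will agree only as well as the reference allows, and your day-five treated or knockout tumours may be very small. An error of 10 microlitres from a meniscus or clinging fluid is a third of a 30 cubic millimetre tumour. Because small tumours will be concentrated in the slowed groups, this could look like a treatment-specific software failure. I don't know your sizes or apparatus, but I would consider it a real risk if you read volumes from a graduated tube.

Use one agreement analysis for all 48 tumours, and measure displacement by suspending each blotted tumour in water on an analytical balance. Model the log ratio of software to reference volume, with group, size and operator as fixed effects and tumour as a random effect, keeping individual scans since routine use will rely on one. Fix the criteria before unblinding. As judgement calls, I suggest overall bias within 10%, 95% limits of agreement within about 25%, within- and between-operator variation below 10%, and processing faster than your current method. Each treatment-versus-control difference in bias should also have its 90% confidence interval within 10% either way. Adopt the software over the size range tested if it meets those limits.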